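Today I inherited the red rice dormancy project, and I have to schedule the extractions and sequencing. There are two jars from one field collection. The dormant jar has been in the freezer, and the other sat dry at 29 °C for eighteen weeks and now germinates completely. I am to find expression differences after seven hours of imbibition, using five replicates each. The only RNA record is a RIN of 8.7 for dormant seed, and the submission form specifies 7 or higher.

Those eighteen warm, dry weeks catch my eye. Such storage can take about two units off RIN while leaving germination intact, and I cannot rely on imbibition to reverse it. I will pencil in 6.7 for that jar, which would fail submission. Since the estimate may not transfer to this collection, I will first extract both jars in parallel. I will also negotiate acceptance near 6 and one tolerant library protocol for all samples. A steady gap would be a treatment effect entangled with dormancy, so I should neither keep re-extracting nor automatically adjust it away.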